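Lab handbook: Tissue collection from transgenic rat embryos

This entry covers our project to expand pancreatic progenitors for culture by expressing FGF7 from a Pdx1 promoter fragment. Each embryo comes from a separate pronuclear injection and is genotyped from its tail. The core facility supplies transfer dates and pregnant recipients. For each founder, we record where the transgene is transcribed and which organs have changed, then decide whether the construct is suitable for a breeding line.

1. List foregut organs that respond to FGF7, including lung, whose epithelium carries FGFR2b. The published promoter domain may be too narrow, because progenitor-maintaining signals can apparently preserve cells with fleeting promoter activity.
2. Stain wild-type organ buds for PDX1 using long exposures. Late tissue may have lost the signal.
3. Collect before birth and keep lungs and other candidates from every founder. In mice, Pdx1-driven FGF10 malforms the lung about half the time and can kill newborns. For FGF7 in rats, this is only a possibility to test.
4. Inspect, label and sample every lobe separately, noting enlargement and widely spaced terminal branches. A single piece can miss the only affected lobe.
5. Run transgene-specific RT-PCR and in situ hybridization at several levels. Producing clusters can be tiny, and their protein spreads.
6. Take negatives from nontransgenic littermates, since normal-looking transgenic lobes may have been exposed earlier.
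7. Tally affected founders and co-stain for FGF7 and PDX1. Recurrence implicates the construct, while lingering PDX1 supports maintenance of early cells.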